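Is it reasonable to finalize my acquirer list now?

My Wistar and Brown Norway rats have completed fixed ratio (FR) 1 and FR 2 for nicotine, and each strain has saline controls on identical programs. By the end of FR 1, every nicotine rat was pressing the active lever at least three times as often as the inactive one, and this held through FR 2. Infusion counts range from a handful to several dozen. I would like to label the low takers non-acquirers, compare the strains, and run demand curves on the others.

Yes, go ahead. The time to hold off is when rats take substantial nicotine at low ratios without preferring the active lever. Those animals can start discriminating as the ratio climbs, so they should continue and be counted as late acquirers if they do. Otherwise the strain that sorts out the levers more slowly looks less likely to acquire than it is.

All your nicotine rats already prefer the active lever by a comfortable margin. Nobody can be lost for poor discrimination, and your list depends only on intake.

Take the intake cutoff from your own controls, since the number of infusions earned without drug depends on strain, cues and session length. Starting with session three, calculate each animal's mean over that session and the previous two. For the saline rats of each strain, find the upper 95% confidence limit for the same window, which is mean + t × SD/√n. Use the number of controls for n, and n − 1 degrees of freedom for t.

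A nicotine rat qualifies when its mean infusions exceed that limit and its active presses average at least double its inactive presses in the same window. Test the catheters before assigning labels, and exclude any rat whose line has failed. Patent rats that fall short on intake stay in the denominator as non-acquirers. The qualifying rats move on to demand testing, where you should not apply the cutoff again, because consumption normally drops as price rises.

In your report, give the proportion of each strain that qualified after FR 1 and after FR 2, with a table showing that the failures were all on intake. Compare nicotine intake across all patent animals as well as among acquirers. Finally, put the saline rats through both criteria. Individual controls can exceed a limit calculated for their mean, and their pass rate gives you a sense of your false positives.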